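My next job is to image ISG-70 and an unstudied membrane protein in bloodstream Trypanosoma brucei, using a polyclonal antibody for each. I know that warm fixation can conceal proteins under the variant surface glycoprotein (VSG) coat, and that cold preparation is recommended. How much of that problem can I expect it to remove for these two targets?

The usual route would be formaldehyde straight into the 37°C culture, but that would leave ISG-70 undetectable. Triton would not rescue it, and good VSG and tubulin staining would falsely reassure me.

For ISG-70, cold preparation removes the false negative, so I can expect staining without detergent. That does not tell me what fraction of its molecules get labelled. The second protein may differ, so I cannot promise it a signal, though cold is still the right default.

I'll dilute immediately into five volumes of ice-cold buffer, spin for 2 minutes at 11,000 g and 4°C, and resuspend cold. An equal volume of chilled 6% paraformaldehyde then goes in for 10 minutes at 0°C. After washing twice and settling on poly-lysine, I'll do the room-temperature incubations: an hour in 5% BSA with 0.1 M methylamine, primary overnight and secondary for an hour. The unknown also gets a slide with 0.1% Triton in its block and primary.

I'll prepare both targets this way, check specificity against nulls, and let ISG-70 serve as my positive control.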